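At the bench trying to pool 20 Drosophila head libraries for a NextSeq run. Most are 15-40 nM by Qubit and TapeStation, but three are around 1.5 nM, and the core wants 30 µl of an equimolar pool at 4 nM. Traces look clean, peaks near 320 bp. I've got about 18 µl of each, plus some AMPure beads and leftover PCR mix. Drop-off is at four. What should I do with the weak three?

Use them as they are, because you have enough. A 30 µl pool at 4 nM needs 120 fmol, or 6 fmol per library, which is 4 µl of each weak one and 12 µl for all three.

Dilute aliquots of the other seventeen to 10 nM and combine 2 µl of each. Mix 10.2 µl of that subpool with the 12 µl of weak libraries, then add 7.8 µl of 10 mM Tris, pH 8.5. That gives 30 µl at 4 nM, without bead losses or extra PCR bias.

I'd make 1.5 times those final volumes so you can Qubit the pool, expecting about 0.84 ng/µl at 320 bp. Tell the core which three were weak, as they may show more duplicates.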